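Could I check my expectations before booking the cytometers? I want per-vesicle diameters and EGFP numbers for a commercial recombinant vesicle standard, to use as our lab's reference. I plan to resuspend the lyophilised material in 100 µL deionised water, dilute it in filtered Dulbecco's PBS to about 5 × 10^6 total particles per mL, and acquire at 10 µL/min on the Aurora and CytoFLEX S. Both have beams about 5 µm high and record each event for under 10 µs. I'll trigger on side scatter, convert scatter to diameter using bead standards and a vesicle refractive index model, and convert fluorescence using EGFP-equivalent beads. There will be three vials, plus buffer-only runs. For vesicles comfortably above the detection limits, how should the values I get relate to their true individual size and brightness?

The first thing to size up is whether several vesicles could be recorded as one event. At 5 × 10^6 particles per mL and 10 µL/min, roughly 830 particles arrive each second, or one every 1,200 µs on average, against a recording window of under 10 µs. In terms of volume, each window samples less than about 1.7 pL, while there is one particle per 200 pL. The chance of a second particle sharing an event is therefore below roughly 1%, and that rate is well within what the electronics can process. Because the concentration refers to total particles, it already includes those too small to trigger. Coincidence would need a concentration at least ten times higher to start shifting the medians noticeably.

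The material could also change while it waits. Water restores the salts dried with the preparation, and PBS is then approximately isotonic, so substantial swelling or leakage is unlikely. Some vesicles may stick to tubes at this dilution, but that mainly lowers counts without altering the size or brightness of those remaining. Diluting shortly before acquisition in low-binding tubes limits the loss.

The larger uncertainty lies in converting scatter to diameter, which depends on the assumed refractive index. Small-particle scatter rises with roughly the fourth to sixth power of diameter, so even a twofold error in predicted scatter shifts diameter by only about 12 to 19%. Fluorescence is more direct, since EGFP-equivalent calibration matches the sample's spectrum.

For vesicles comfortably above the detection limits, the values should be good estimates of individual size and brightness, and the two instruments should agree within calibration uncertainty. The plan can go ahead as written. Report diameters with the refractive index model, brightness as EGFP equivalents (which count fluorescent molecules and omit any immature ones), and the size range over which the medians were calculated.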